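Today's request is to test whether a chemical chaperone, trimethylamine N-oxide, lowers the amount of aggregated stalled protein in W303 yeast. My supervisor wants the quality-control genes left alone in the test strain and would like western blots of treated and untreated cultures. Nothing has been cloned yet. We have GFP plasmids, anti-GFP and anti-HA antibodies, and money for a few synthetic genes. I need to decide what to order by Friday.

First I must pick a carrier that remains plentiful once its lysines are gone, so I am ordering HA-tagged Protein A ZZ. Lysines have to go to evade Ltn1 and favour Rqc2's alanine-threonine tails. GFP with rare arginine codons would be convenient, but its lysine-free form is scarce and can be tailed without showing aggregates in plain extracts. I would be comparing two empty lanes.

My order will specify yeast-preferred arginine codons at every lysine position, lysine-free junctions and tag, then a hammerhead ribozyme and in-frame GFP with no stop. The cut message has no poly(A) to encode new lysines. Support for this design is qualitative, so I will pilot it unchanged.

I also want the lysine-containing version and both corresponding stop controls. If those controls match in intensity, the carrier passes.

For the pilot I will spin for five minutes at 1,000 g, boil in SDS and blot everything, including the stack. I will add the compound only after seeing an aggregate smear well above the tailed chains, with both absent from an rqc2Δ control.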